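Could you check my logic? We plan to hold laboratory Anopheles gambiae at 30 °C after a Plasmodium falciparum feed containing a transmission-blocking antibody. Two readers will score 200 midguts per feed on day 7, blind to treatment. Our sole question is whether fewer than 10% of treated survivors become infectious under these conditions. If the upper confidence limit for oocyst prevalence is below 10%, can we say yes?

Wishful scoring would be most people's first objection, but your readers are blinded.

You are also using a precursor to speak for an end result, which inflates the estimate when things can go wrong afterwards. They probably will here. Heat above 28 °C makes established infections fail, and at 30 °C only around one oocyst carrier in seven ordinarily becomes gland-positive, compared with almost all in milder conditions.

That inflation matters only if a lower true value could change your answer. You are asking whether infectiousness lies beneath a ceiling, and gland sporozoites can come only from oocysts. Later losses can only take you further below it. So yes, score the midguts as planned, and if the upper limit is under 10%, report that fewer than 10% become infectious.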